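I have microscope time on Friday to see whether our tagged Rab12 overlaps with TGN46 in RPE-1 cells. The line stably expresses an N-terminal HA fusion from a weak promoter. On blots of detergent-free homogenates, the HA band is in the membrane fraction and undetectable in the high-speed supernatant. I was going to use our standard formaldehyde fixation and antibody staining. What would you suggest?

Use your standard procedure. Rab12 tagged at either end becomes hard to locate when overexpression builds up a cytosolic pool that veils the Golgi. That calls for brief permeabilization with cold digitonin and a washout ahead of fixation, although labs disagree on its reliability and you would need an unextracted comparison.

Your supernatant shows no such pool. Fix for 15 minutes in 4% paraformaldehyde, block with 0.1% Triton X-100 present, and stain HA and TGN46. Image parental cells alongside to establish background, then assess the overlap directly.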